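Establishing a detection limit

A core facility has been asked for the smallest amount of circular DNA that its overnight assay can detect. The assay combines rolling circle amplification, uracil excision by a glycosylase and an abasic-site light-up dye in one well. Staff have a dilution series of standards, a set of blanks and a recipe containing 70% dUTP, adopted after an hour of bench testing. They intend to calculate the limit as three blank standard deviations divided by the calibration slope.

That slope depends on the dUTP fraction, which must be settled first. An hour's testing favors high fractions, yet their advantage fades after around 100 minutes, and fractions below about 2% ultimately yield more fluorescence. Calibrating at 70% may therefore sacrifice sensitivity.

Incubate a dilute standard overnight with dUTP forming 0, 0.5, 1, 2, 10 and 70% of a fixed dUTP plus dTTP pool. Subtract the zero-dUTP reading, adopt the mix that finishes brightest, and only then measure standards and blanks. Support for these approximate thresholds is limited, so trust the measured endpoint.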